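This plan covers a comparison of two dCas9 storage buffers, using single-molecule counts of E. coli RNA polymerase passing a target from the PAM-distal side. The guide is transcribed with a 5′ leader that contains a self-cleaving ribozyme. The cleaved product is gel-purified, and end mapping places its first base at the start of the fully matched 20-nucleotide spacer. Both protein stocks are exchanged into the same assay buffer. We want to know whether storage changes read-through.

Read-through from the PAM-distal side depends on how the guide's 5′ end is paired, because polymerase rezips the DNA bubble and removes the guide starting at that end. An unpaired extension left on the RNA tends to weaken the block, probably by helping the hybrid peel apart.

Here the leader is cut off and purified away, and the mapped end is the first matched spacer base. The guide that enters the assay has no tail. It needs no redesign or tail control, and the ordinary two-group comparison is appropriate.

We will load both dCas9 stocks with the same guide preparation and keep chase time and GreB constant. Each stock will be tested in several chambers. We will correct the counts for initial occupancy, inactive polymerase and spontaneous protein loss, and score polymerases that remove dCas9 but stall separately from read-through.

About 100 collisions per stock will distinguish 40% from 60% at 80% power and two-sided 5% significance. We will report the difference with a confidence interval that reflects variation between chambers, and interpret it as an effect of storage.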